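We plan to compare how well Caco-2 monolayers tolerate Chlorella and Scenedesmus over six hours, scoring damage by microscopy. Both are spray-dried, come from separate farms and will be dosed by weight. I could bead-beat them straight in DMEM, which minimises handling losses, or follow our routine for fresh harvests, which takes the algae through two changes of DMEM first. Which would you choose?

Your species differ in supplier as well, and materials from separate sources vary in ways that nobody specifies. A tolerance threshold may therefore describe the source. Developers of nucleic acid drugs meet this when one molecule passes a stability test in one human serum and fails in another, because the sera differ in degrading enzymes.

Your hidden variable is what each farm's process leaves on the biomass. Direct beating puts it all in the extract, so either alga could look too toxic, and a hundredfold gap might have nothing to do with species.

Take the second route. Much of the harm done by dried microalgae can come from removable material, perhaps growth-medium salts. Wash twice, gently, at 10% w/v in isotonic DMEM, restore the volume, and only then beat at 4°C. Titrate beside a little unwashed extract, from 1% down to 0.0001%. As for losses, keep the washes and compare their protein and pigment with the extract's, since dried cells can leak and a depleted extract would also seem milder.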